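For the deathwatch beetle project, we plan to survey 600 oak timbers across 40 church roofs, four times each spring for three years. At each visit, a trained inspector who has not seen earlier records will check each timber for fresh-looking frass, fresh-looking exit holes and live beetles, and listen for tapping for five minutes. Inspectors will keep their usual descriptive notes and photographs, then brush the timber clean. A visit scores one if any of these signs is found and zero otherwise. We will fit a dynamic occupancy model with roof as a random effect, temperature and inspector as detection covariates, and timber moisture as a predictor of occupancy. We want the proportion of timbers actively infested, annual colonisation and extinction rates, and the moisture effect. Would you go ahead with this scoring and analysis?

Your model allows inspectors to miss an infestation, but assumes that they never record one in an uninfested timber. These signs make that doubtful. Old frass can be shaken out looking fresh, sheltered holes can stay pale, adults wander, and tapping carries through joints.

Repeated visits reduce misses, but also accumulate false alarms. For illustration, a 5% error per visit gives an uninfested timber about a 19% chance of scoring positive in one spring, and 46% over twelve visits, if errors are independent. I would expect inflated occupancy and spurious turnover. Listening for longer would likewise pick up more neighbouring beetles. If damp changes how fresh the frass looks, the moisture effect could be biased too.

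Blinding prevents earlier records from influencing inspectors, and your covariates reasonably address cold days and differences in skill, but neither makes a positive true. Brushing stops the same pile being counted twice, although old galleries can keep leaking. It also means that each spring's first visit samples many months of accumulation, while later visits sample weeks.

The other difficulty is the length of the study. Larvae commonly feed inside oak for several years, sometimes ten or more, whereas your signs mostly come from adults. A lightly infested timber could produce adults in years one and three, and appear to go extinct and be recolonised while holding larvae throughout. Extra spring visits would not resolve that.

You can handle that by reporting turnover in adult activity, while time since brushing can enter as a detection covariate.

That leaves the question of whether all four signs mislead equally often. It seems unlikely. Pale holes might be common on long abandoned timbers, while live beetles might be seldom seen but more telling. Unless the model can weigh them differently, it risks mistaking old damage for current activity. Each sign therefore needs its own detection history, with its own true and false detection probabilities.

To separate those probabilities, you need some records that cannot reasonably be wrong, and your notes and photographs can provide them. Agree beforehand that a beetle seen emerging, or a hole shown by photographs to have appeared that spring, is unambiguous. Other beetles and holes, loose frass and tapping remain ambiguous, but still contribute. I would go ahead with the survey and fit that model, fixing false detection at zero only for the unambiguous records. If confirmations prove scarce, test how much the estimates depend on your assumptions about the error rates.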